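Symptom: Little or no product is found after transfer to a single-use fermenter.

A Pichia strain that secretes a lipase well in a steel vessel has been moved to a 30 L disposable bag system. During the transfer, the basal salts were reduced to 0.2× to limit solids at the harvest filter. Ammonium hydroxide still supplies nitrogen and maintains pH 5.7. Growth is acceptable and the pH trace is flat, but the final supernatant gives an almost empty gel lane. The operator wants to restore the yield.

Action: Make the next batch with 5 to 6 g/L ammonium chloride, added ahead of pH adjustment and inoculation. Do not hold it back until trouble appears. In dilute salts, proteolysis can begin without warning and leave no product by the next daily check.

Reason: A flat pH trace does not show that nitrogen is sufficient in any type of vessel. Initial ammonium, in mM, is approximately 1.1 × phosphoric acid − KOH + ammonium from added salts. Diluting the acid lowers it from around 350 to 70 mM, the nitrogen content of just 12 g/L dry cells. The supplement restores about 100 mM. Starved cells may release proteases, although this explanation is not established.

Preparation: For each liter, use 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 2.8 g magnesium sulfate heptahydrate, 3.5 g potassium sulfate and 0.8 g KOH, with the normal glycerol and trace salts. Dissolve the ammonium chloride, then bring the medium to setpoint with ammonia. Validate ammonium sulfate at 6 to 7 g/L before using it instead.

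Confirmation: Sample every few hours, beginning with the glycerol feed. Measure ammonium promptly and add more well before it runs out. Run the saved supernatants under reducing conditions to expose cuts hidden by disulfide bonds. An empty final lane cannot distinguish poor expression from destruction, but an earlier band that later vanishes can. Schedule the harvest for the greatest amount of full-length lipase.

Downstream effect: Starting conductivity rises by roughly 12 mS/cm, so dilute or diafilter before an ion exchanger. Keep the full dose until a comparison shows intact product with less.

If losses continue: When ammonium is plentiful, try inducing for less time at lower cell density. Minor clipping can persist regardless.

Limits: This advice rests on uncontrolled experience with a few related proteins, where reduced copper and EDTA may also have helped. Fast methanol users, inductions beyond a day or densities above about 55 g/L dry weight may need more supplement and extra phosphate, potassium and magnesium.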